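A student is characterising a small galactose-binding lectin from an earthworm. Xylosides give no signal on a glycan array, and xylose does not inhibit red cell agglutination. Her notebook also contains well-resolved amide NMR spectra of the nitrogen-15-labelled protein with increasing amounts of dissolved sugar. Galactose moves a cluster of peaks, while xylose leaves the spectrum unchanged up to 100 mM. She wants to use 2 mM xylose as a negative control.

1. What can a hasty verdict from arrays and inhibition alone get wrong?

It can overlook a separate site that buries the anomeric hydroxyl. Tethered sugar cannot enter that site, and free sugar binds there without displacing the reporter.

2. Does that gap exist here?

No. Her spectra monitored the whole protein with free xylose present, so a separate site should have shown itself, as the galactose site did.

3. What should she do?

She should use xylose as planned, since it showed no binding at fifty times her working concentration.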